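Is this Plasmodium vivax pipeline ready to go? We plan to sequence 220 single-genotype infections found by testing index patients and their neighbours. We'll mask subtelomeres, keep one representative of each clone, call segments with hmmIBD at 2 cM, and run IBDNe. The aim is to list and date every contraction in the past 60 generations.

Best answer: Following contacts tends to collect close relatives along with ordinary members of a population. When a model explains all their shared inheritance through past population size, a handful of families can create an apparent event, even at a time unrelated to their own.

Your neighbours' infections could include sibling parasites, and keeping one genome per clone won't exclude them. In falciparum-like simulations, segments from ancestors under 1.5 generations ago can help create a dip near generation 20, even with a good caller. Your list might gain a contraction that never occurred. For vivax this is only a suspicion, and reports from different labs conflict.

Benchmark it before you run. Simulate a smooth history with 220 genomes and your own recombination rate and marker density. From the saved genealogies, find true segments younger than 1.5 generations, and remove them along with overlapping calls in the same pairs. A dip that shrinks in both true and called data would implicate relatives.

For real isolates, try several pruning thresholds reaching 25–50% genome sharing, tuned in those simulations, since sharing is an untested stand-in for age. Don't reach for 4 cM, which retains sibling segments at the expense of older estimates. Leave the dip off your dated list unless other evidence supports it.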